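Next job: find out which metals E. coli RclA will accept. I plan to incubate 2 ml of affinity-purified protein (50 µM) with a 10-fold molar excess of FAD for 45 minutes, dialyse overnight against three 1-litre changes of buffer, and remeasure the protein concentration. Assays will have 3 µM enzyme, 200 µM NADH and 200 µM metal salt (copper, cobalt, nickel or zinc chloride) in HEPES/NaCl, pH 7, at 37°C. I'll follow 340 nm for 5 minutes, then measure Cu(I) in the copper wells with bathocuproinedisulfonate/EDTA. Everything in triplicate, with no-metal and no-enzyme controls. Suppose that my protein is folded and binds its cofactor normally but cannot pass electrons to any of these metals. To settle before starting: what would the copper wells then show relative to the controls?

The copper wells can lose NADH by three routes: transfer through the protein to copper, direct chemical reaction with Cu(II), and any slow transfer through the protein to oxygen. The first is absent by assumption. The no-enzyme control measures the second, and the no-metal control measures the third.

Could leftover FAD supply another route? Free flavin can accept electrons slowly from NADH and pass them to copper, and the no-enzyme control wouldn't contain any, so the amount matters. Loading uses 500 µM FAD in 2 ml. Each 1-litre change dilutes the free pool about 500-fold at equilibrium, so three would ideally leave only picomolar amounts. Even if each change achieved just a tenfold reduction, about 0.5 µM would remain, and diluting the protein from 50 to 3 µM would bring that to roughly 30 nM. To process just 10 µM NADH in five minutes, each FAD would need to turn over about once a second, far faster than free flavin reacts with NADH at these concentrations. The protein binds its cofactor normally, so it won't release much either. The planned dialysis is sufficient.

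At 340 nm, I should therefore see only the background decline. If the protein has some NADH oxidase activity, the slope may be roughly the sum of the two control slopes, so I'll compare against both. In the endpoint assay, some orange Cu(I) complex can form because NADH reduces a little copper unaided, but that will happen equally without protein.

The copper wells would show essentially the same Cu(I) signal as the no-enzyme copper control, and no NADH consumption beyond what the controls account for. After background subtraction, copper reductase activity would be zero within error, correctly reporting that the protein cannot reduce the metal.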